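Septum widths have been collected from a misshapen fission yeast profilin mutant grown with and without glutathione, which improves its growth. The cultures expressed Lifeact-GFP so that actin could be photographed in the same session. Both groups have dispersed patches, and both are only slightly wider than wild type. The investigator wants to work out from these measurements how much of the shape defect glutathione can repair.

The untreated cells are already nearly normal in width, and they carry Lifeact. If the mutation adds width D and Lifeact removes L, restoring normal shape can show a rescue of only D − L. A large L therefore hides even an effective treatment, whatever the patches look like. Evidence for this is sparse, so measure it. Image calcofluor-stained mutant and wild type with and without reporter and glutathione. Untagged minus tagged width in untreated mutants gives L. Per replicate, calculate rescue as untreated minus treated width, then masking as untagged minus tagged rescue, with a confidence interval. If baseline or response shifts, rely on untagged cells.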